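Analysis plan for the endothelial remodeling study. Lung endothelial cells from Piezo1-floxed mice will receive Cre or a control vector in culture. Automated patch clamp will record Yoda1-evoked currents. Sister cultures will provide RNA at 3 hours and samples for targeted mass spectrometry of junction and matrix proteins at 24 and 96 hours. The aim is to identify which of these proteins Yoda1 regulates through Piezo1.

Rationale. Dependence will be estimated for every endpoint. Loss of current, like loss of a calcium signal, describes acute activity, whereas prolonged exposure may engage other routes. Yoda1 effects often disappear after deletion even at four days, yet proteins can keep responding in part when early transcripts are attenuated. Evidence differs across laboratories, so we will test this in our cultures.

Design. Deleted and control cells will be treated in parallel at several doses, each with time-matched vehicle, in at least three independent isolations. Baselines will be compared. A dose response alone will not count as specificity.

Quality checks. We will genotype cultures, keep passages low and confirm loss of Yoda1-evoked current and calcium at every passage used, up to the highest dose. ATP must still raise calcium, and TGF-β must still induce matrix markers.

Primary analysis. For each analyte, dose and time, the retained fraction is:

R = log(treated/vehicle in deleted cells) / log(treated/vehicle in control cells).

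Zero denotes complete dependence and one denotes none. We will report confidence intervals and flag small control responses, which make R unreliable. The genotype-by-treatment interaction will be tested on log abundance, with isolation as a block.

Confirmation. Key findings will be repeated with Piezo1 siRNA. Early responses will also be tested with the intracellular calcium chelator BAPTA-AM.

Interpretation. Mechanistic claims will rest on strong control responses with low R, and will cover only the portion removed by deletion. A residual may reflect either cells that escaped Cre or another action of Yoda1. It will be called off-target only if it persists in validated null clones, derived from an immortalized culture if necessary.

Limits. RNA and protein are sampled at different times, so differences between them cannot be assigned to duration alone. Conclusions will not be extended to shear stress, other agonists or other cells without testing.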